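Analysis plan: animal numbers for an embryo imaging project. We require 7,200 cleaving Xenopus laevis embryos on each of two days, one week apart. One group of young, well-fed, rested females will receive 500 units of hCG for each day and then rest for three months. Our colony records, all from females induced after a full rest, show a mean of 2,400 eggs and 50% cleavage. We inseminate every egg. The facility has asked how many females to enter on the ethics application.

Most people would first multiply 2,400 by 0.50, obtain 1,200 embryos per female, and request six animals. That covers the first day, but would probably give only about 4,700 embryos on the second. Reducing the expected clutch size would be the wrong correction, because the ovary holds oocytes at all stages and yield is maintained after seven days. It is fertilisability that is likely to fall. We will therefore size the group for the second day.

1. We will keep expected yield at 2,400 eggs per female.
2. We will set second-day cleavage at 0.65 times the first-day value, giving 0.325.
3. We will calculate the eggs required as 7,200 / 0.325, or about 22,200.
4. Dividing by 2,400 and rounding up gives ten females. Since every egg is already used, the extra eggs must come from extra animals, with the same number of dishes for each. Ten meets the target on average and does not guarantee it.
5. On the first day, we will count each clutch and score cleavage in about 200 of its eggs, then repeat the calculation with those values.
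6. On the second day, we will keep clutches separate, since both size and cleavage vary widely, and score early to detect failures.

The cleavage penalty is less firmly established than the unchanged yield. A milder factor of 0.8 is plausible and would require eight females. Over several cycles, we will replace 0.65 with our mean second-day cleavage divided by our mean first-day cleavage. We will also request rested control females, fertilised on the same day with the same sperm, to separate an effect of re-induction from a bad day.

The application will state that a second ovulation temporarily raises stress hormone levels further than the first, and that these planning values do not cover continuous weekly induction or lifelong use.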